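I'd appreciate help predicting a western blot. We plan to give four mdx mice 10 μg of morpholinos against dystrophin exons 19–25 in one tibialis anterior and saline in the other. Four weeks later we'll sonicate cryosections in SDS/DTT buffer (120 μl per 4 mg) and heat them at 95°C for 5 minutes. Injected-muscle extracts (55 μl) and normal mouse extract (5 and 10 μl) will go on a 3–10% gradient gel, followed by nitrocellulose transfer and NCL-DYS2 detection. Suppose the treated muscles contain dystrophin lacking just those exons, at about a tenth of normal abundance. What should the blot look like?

Exons 19–25 contain about 1,140 nucleotides, so their removal preserves the reading frame, eliminates the mdx stop codon in exon 23 and deletes about 380 amino acids. The product should be roughly 385 kDa, compared with 427 kDa for normal dystrophin. NCL-DYS2 recognises the retained C-terminus. Sonication and brief heating in SDS/DTT may cause some loss or fragmentation, but should affect both forms similarly.

The extract itself is not inert. A 55 μl load represents about 1.8 mg of muscle, or very roughly 300 μg of protein, with more salt and detergent than the normal lanes receive. This can broaden or bow bands and shift them slightly. To mislead, it would have to mimic or cancel a 10% mass difference, probably a millimetre to a few millimetres on this gel. The worst overloading occurs at myosin, around 220 kDa, and actin, both well ahead of dystrophin, and the gradient helps keep bands sharp. Some distortion is therefore plausible, but it is more likely to blur the size estimate than erase the shift. Mixing 5 μl of normal extract with 50 μl of saline-treated mdx extract would provide a load-matched size reference.

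The antibody is a mouse monoclonal, so the anti-mouse secondary can also detect endogenous immunoglobulin in inflamed mdx muscle. After reduction, those chains run near 50 and 25 kDa, far from dystrophin.

The treated lanes should show a distinct band at roughly 380–390 kDa, running slightly below normal dystrophin and perhaps a little broader. At a tenth of normal abundance, 55 μl is equivalent to 5.5 μl of normal extract, so its intensity should be close to that of the 5 μl normal lane and about half that of the 10 μl lane. Saline-injected muscles should be blank at this position, apart from a possible trace from revertant fibres.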